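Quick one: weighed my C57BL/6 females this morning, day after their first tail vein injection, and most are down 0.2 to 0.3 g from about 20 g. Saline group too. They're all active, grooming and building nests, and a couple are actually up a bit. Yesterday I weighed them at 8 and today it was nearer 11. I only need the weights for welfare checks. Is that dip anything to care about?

No, that dip is nothing to worry about. It's only 1 to 1.5% of body weight, well within normal daily variation. Mice eat mostly at night and get lighter through the morning, so weighing three hours later could explain it all, perhaps with a little help from yesterday's restraint. The similar saline weights and normal grooming and nesting fit with that.

Carry on with your usual checks, weighing at roughly the same time each day and before any injection. I'd only look closer if a mouse kept losing over several days, dropped about 5% (1 g) overnight, or became hunched or quiet, and your protocol's limits would apply from there.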